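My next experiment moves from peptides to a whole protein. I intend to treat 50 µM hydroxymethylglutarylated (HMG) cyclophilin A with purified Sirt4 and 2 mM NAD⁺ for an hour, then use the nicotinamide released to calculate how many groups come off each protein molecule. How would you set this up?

Count the groups on the protein directly. Sirt4 does deacylate HMG-cyclophilin A, but the nicotinamide-to-product ratio there remains open. On HMG-CPS1 peptide, unlike acetyl-CPS1, release is two- to threefold the deacylation detected by mass spectrometry, and substrate-free blanks don't fix that.

Begin with LC-MS of samples taken at 0 and 60 minutes, alongside matched nicotinamide measurements and an acetyl-CPS1 control. Digest the protein, quantify each site's modified and unmodified forms against standards, and check that losses match gains. Report groups removed per molecule from those measurements.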